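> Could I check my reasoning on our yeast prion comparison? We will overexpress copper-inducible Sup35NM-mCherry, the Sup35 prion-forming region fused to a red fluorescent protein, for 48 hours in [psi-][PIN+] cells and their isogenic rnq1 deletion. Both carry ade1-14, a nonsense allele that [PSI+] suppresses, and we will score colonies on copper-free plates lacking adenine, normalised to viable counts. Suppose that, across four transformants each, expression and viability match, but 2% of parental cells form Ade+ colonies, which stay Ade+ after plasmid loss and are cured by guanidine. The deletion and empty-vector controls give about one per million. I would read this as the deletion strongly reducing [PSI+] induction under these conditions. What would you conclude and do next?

The observed gap is about twenty-thousandfold, so the question is whether anything other than reduced [PSI+] induction could produce it.

The parental colonies could in principle be chromosomal suppressors, or could reflect temporary readthrough while excess Sup35NM sequesters native Sup35. Suppressor mutations would not be cured by guanidine, however, and readthrough that depends on overexpression would not outlast the plasmid. With the low empty-vector frequency, these results identify the colonies as induced [PSI+].

The deletion strain might instead make less fusion protein, or lose its newly induced cells to toxicity. Matched expression removes the first possibility. Matched viability is less decisive, since the death of 2% of cells would go unnoticed, but selective killing would have to remove virtually every new prion-bearing cell in that background alone. This leads to the most serious alternative, that deletion cells form [PSI+] normally but cannot tolerate it, propagate it or grow without adenine when they carry it. The plates would look identical, and nothing in the design separates these outcomes from failed induction.

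The answer here rests on established knowledge of the system, not on the stated controls. Rnq1 is dispensable for maintaining [PSI+] and for its suppression of ade1-14, whereas the Rnq1 prion, [PIN+], strongly promotes its initial appearance. Sup35NM overexpression also tends to be less toxic without [PIN+]. A hidden population of dying or unscorable prion cells is therefore implausible, and introducing [PSI+] into the deletion would only confirm known behaviour.

Deleting RNQ1 removes both the protein and its prion state, so this comparison alone cannot say which matters. The proposed reading claims only an effect of the deletion and is unaffected. The residual one per million matches the empty-vector background and may largely be mutants, so it should not be treated as a measured induction rate.

The reading is sound, with high confidence. The next step is to report that deleting RNQ1 reduces [PSI+] induction from about 2% to the assay background under these conditions, with no further control needed.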